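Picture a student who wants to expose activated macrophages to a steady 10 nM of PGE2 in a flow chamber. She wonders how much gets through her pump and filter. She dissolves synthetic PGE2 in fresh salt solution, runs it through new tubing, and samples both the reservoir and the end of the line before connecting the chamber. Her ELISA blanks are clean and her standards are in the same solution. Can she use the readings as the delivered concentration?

Think about where an ELISA number comes from. Molecules in the sample compete with labeled PGE2 for an antibody, and whatever displaces the label gets reported as PGE2. Activated macrophages release a whole family of cyclooxygenase products, which is probably why their supernatants can read too high. For an absolute value in that material, you would add a deuterated standard and use liquid chromatography with tandem mass spectrometry. Findings differ from lab to lab, so you would also run split samples both ways to see whether your kit was affected.

Now, what is in her tubes? She collected them before the chamber was connected. That liquid has never touched a cell, and the only prostaglandin in it is the one she added. There is no family of related lipids to confuse the antibody.

So yes, she can use her readings. She interpolates from the standard curve, corrects for dilution, and multiplies ng/mL by 2.84 to get nanomolar. Outlet divided by reservoir gives the fraction delivered, and she adjusts her reservoir accordingly.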